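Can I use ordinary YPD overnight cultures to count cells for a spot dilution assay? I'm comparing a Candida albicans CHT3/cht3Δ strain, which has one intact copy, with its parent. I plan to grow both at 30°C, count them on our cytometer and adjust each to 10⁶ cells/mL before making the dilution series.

Yes, you can. The counting problem with this gene arises when both copies are missing. Homozygous mutants stay attached in YPD broth, so each cluster registers as one event and cell numbers are underestimated. For those strains, you would compare cells per particle with the parent and try growth on Winge agar. Your strain retains one intact copy, and heterozygotes separate normally, so you have no reason to change medium or apply a cluster correction. Grow your overnights, count both strains the same way and spot your dilutions as planned.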